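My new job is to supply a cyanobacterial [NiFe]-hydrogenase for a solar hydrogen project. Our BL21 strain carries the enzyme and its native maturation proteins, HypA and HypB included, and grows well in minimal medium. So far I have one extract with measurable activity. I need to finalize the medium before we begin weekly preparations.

I cannot simply copy a nickel concentration, because labs get conflicting optima for unknown reasons. Cupriavidus necator soluble hydrogenase, autoinduced in M9, is satisfied by 1 µM without a permease, and 25–100 µM is useless or harmful. Its regulatory hydrogenase, induced with IPTG, can keep gaining up to 100 µM despite having a permease. Mine could behave either way. To find out, I will grow three cultures each at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, measure growth and specific activity, and keep the lowest concentration giving full activity.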